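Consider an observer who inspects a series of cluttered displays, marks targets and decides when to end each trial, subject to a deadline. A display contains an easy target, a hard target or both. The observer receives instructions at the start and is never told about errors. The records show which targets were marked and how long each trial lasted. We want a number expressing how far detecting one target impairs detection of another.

The usual approach announces "one or two targets" and treats single-target accuracy as a fixed reference, but the announcement itself moves that reference.

Let e and h be the hit rates for lone easy and hard targets, and b the rate of finding both together. With otherwise matched displays, independence predicts b = eh, so each observer's shortfall is S = eh − b.

Now consider stopping. A lone target is found only if the observer persists while empty-handed. Completing a pair also requires persisting after a find. A guarantee strengthens only the first kind of persistence. In pairs, the easy target usually supplies a first find anyway, so b changes little. If h rises by d while e stays near one, S rises by ed, nearly the whole of d, without any worsening on pairs.

It follows that we should announce "zero, one or two" and permit finishing without a mark. Check that lone-target misses do not cluster at the deadline, and report e, h and b with the wording. S still depends on expectations, although wording should matter less with near-perfect h or feedback after every trial.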